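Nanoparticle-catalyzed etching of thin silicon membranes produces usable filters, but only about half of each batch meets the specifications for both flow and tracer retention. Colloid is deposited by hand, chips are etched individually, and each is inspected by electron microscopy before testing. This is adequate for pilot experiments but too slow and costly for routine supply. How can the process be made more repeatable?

I'd standardize deposition first, since particle density sets flow and clumps create leaky pores. Check your existing micrographs: wrong pore counts or merged holes implicate deposition, while shifted pore sizes implicate etching.

1. Deposit on whole wafers by timed immersion onto a cationic coating, or by spin coating. Fix the colloid lot and concentration, checking its absorption spectrum before use.
2. Etch chips together in a PTFE carrier, with fresh etchant and fixed temperature, time and rinsing. Assay the peroxide, which weakens in storage.
3. Vary density, peroxide and time over several batches, then choose the middle of the passing range. If gold leaves slits in ultrathin silicon on oxide, try lowering the peroxide to about 20 mM with the HF kept concentrated, which curbs sideways particle travel.
4. Screen every chip by low-pressure flow and tracer retention, reserving microscopy for failures and one or two samples per batch.

If deposition still limits yield, pattern the catalyst by nanoimprint lithography, provided it can reach your pore size.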